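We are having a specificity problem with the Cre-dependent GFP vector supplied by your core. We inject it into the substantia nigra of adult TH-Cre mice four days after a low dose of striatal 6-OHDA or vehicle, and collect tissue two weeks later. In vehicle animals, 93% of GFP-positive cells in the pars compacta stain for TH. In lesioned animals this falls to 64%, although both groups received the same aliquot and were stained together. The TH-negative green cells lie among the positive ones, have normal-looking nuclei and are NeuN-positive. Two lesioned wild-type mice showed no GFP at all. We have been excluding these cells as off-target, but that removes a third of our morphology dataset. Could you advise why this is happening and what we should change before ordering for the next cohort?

These are most likely injured dopamine neurons that have downregulated TH, a known response to sublethal 6-OHDA. Even cells already TH-negative at injection may still contain enough Cre, from lingering protein or very low transcription. Once Cre has recombined the vector, GFP stays on regardless of TH. Your 93% overlap in vehicle animals and blank lesioned wild-types argue strongly against leak, so you don't need a different vector.

1. Restore the excluded cells, since dropping them probably removes the most affected neurons. Analyze all GFP-positive pars compacta cells, then report TH-positive and TH-negative subsets separately.
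2. Compare absolute counts. Losing dopamine neurons enriches the small off-target population seen in controls, but explaining 64% that way would require losing nearly 90% of the labeled TH-positive cells. More TH-negative green cells per section supports downregulation.
3. Stain spare sections for FoxA2, which supports dopaminergic identity. DAT helps when positive but can also fall after injury. If doubt remains, use Gad1 or Vgat in situ hybridization to identify GABAergic neighbors.
4. Next time, inject the same lot and dose about three weeks before 6-OHDA, so that labeling reflects the healthy state. If the virus must follow the lesion, prelabel nigrostriatal neurons with a striatal retrograde tracer. In that case, also co-stain Cre and TH in a few lesioned and vehicle mice at day four, since how long Cre lasts after injury is uncertain. Extra Cre-positive, TH-negative cells after the lesion indicate that affected neurons can still be labeled. If Cre has disappeared along with TH, inject earlier.

Trace morphology in the GFP channel, blind to TH status and treatment.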